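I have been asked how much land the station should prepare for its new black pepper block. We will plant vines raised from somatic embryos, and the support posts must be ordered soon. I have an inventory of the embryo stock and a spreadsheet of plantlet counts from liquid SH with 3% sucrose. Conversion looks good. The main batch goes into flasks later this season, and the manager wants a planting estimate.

An estimate taken straight from those counts could leave half the posts bare. Pepper embryos converted on sucrose often make a taproot too feeble for hardening, and a spell on charcoal does not reliably rescue them. My spreadsheet stops before those deaths would appear.

The most useful thing I can do is change the conversion medium to hormone-free liquid SH with 30 g/L glucose alone. That should give stout, branching roots and few losses. The multiplying stock will stay on 1% sucrose.

I have time for a pilot of three flasks per sugar. I will refresh them on day 15, assess root girth, branching and glassiness around day 30, then pot into half sand, half potting soil and cover with moist bags for 15 days. The high survival expected from glucose has only limited, growth-room support, so I will follow the plants into our nursery too.

My estimate will be available embryos × fraction converted × fraction surviving. Dividing that by our planting density gives the area to prepare.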